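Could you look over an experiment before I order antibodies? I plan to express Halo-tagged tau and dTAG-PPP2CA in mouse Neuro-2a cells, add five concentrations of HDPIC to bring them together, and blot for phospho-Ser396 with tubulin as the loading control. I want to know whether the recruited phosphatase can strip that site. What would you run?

Order a total-tau antibody too. In U2OS cells carrying dTAG-PPP2CA, increasing HDPIC or PhosTAC7 depletes TFEB-Halo without the faster migration that signals dephosphorylation, which is why TFEB work should use bromoTAG and dTAG with BDPIC. Whether tau in mouse cells is also depleted isn't established, but any loss would weaken your phospho-band, and tubulin would not correct it.

First, give cells expressing Halo-tau without tagged phosphatase either vehicle or your top dose for the full treatment time. On one blot, quantify all tau bands and any smear against tubulin. A drop means depletion independent of recruitment.

Then run the titration, dividing phospho-Ser396 by total tagged tau in every lane. Include vehicle, and repeat with inactive PPP2CA H118Q.

Why would the protein disappear? The cause is unknown. Covalent attachment might destabilise the fusion, or the compounds might reduce expression or harm cells. Your decision doesn't depend on the answer. Keep HDPIC if tau levels hold and the ratio falls only when both compound and active enzyme are present.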